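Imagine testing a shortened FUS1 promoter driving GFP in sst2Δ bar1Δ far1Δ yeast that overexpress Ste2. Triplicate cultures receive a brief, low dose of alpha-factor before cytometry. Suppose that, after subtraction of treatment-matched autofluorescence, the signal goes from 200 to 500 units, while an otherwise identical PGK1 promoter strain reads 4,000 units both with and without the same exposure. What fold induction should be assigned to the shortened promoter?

Use the raw ratio, 500/200 = 2.5. To see why, write the measured fold change as R = P × G, where P is the promoter's own response and G is any general gain in reporter per cell. In this background, alpha-factor can push G to about four, making even constitutive promoters look induced. A constitutive reporter has P = 1, so its ratio measures G. Here the PGK1 strain gives 4,000/4,000 = 1 at the same dose and time, leaving R = P. Report a 2.5-fold reporter induction without correction.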